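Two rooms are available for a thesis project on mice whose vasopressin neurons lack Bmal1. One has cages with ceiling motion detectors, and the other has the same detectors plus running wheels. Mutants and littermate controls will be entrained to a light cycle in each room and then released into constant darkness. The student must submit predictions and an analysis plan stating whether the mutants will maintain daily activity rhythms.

**What should she predict for each room?**

Without wheels, most mutants should keep a weak rhythm. With wheels, she should expect split, long-period running at first, followed in most animals by arrhythmicity after roughly 10–20 days. The crisp wheel records of normal mice are a poor guide to this weakened clock. Because laboratories disagree, she must treat the prediction as something to test.

**How should she measure persistence?**

She should record for four weeks and run separate chi-square periodograms on each animal's first and last eight days. A short recording can miss the loss, and a pooled analysis can conceal it. She should date the breakdown on actograms and compare fractions rhythmic within the same readout and window, checking that controls pass and mutants are still running.

**Would late arrhythmic running show that wheels stopped the clock?**

No, it would not. Continued rhythmic motion would suggest a running-specific defect. Loss of both readouts only in the wheel room would implicate wheel access, provided the rooms otherwise match. Loss in both rooms would implicate prolonged darkness. None of these proves that the suprachiasmatic clock has stopped.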